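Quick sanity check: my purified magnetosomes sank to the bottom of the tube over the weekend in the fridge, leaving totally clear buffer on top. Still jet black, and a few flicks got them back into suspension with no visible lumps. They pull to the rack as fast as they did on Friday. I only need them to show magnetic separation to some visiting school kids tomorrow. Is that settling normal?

Yes, that's normal. Magnetite is about five times as dense as water, and magnetosomes gather into loose clusters that readily settle over a weekend. Yours are still black, resuspend smoothly and separate as quickly as before, so they're fine for tomorrow.

Keep them in the fridge, without freezing, and flick the tube just before each demonstration. A white card behind the rack will help the kids see the liquid clear.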